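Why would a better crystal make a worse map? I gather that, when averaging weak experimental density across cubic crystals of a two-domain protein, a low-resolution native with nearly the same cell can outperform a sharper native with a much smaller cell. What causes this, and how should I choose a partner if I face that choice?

The cause hasn't been settled. For at least one such protein, a roughly 4 Å partner with an edge 1–2% longer makes a domain identifiable, and a 3 Å partner with an edge about 6% shorter is reported to give uninterpretable maps. The smaller cell has different packing and a hinge twist inside one domain. Perhaps one operator cannot fit the whole molecule, or perhaps the assumed operator starts too far off to refine.

Either way, begin with the close cell instead of ranking by resolution and Rmerge. It must be non-isomorphous to add much phase information, and the known benefit comes with high multiplicity and strong outer-shell signal.

You can test your own protein by running one mask and protocol with each partner and with none, then comparing connectivity. If neither helps, recheck indexing, hand, mask and starting phases. Otherwise keep the better map. When that is the close-cell map, phase the sharper crystal by molecular replacement with each domain's averaged density, and complete your model there.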